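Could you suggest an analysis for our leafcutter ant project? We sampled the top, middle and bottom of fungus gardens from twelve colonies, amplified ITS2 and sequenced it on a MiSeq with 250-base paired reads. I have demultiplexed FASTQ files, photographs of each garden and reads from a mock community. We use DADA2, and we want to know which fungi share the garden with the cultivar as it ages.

Trim each read by quality before filtering. In some fungi, including Trichoderma, quality can collapse midway through the read. Those pairs fail filtering or merging, so default processing can erase even a garden's dominant genus.

1. Remove primers and read-through, and view both quality profiles for each sample.
2. Run all samples through paired-end Trimmomatic with SLIDINGWINDOW:5:20, keeping intact pairs.
3. Use filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Learn errors from that output, denoise and merge.
4. Divide merged counts by raw counts, and investigate garden layers with unusual losses.
5. Rerun without Trimmomatic. Compare counts and log2(trimmed proportion / untrimmed proportion) per genus and sample, listing newly detected genera separately.
6. Check both versions against your photographs and mock. A mock mixed by DNA mass will agree only roughly.

The trimmed mates must together span the amplicon plus 12 bases. If long amplicons vanish, trim more gently, concatenate pairs or use forward reads alone. These settings rest on limited evidence, so the comparison is worth your time.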